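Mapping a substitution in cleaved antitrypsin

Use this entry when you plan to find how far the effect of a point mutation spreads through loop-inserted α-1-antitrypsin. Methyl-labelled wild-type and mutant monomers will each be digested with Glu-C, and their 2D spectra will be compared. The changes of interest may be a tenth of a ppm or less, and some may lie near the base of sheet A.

Small shifts in that region are misleading when Glu-C-cleaved monomer is compared with heat-induced polymer. The P5–P4 cut itself produces differences there, so such work needs a monomer cut at P1–P1′ with chymotrypsin. Here both samples are monomers cut at the same bond. Whatever makes the cut affect nearby methyls is present in both, so Glu-C is the right enzyme.

1. Express, label and purify the two proteins in the same way, so that the substitution is the only intended difference between them.
2. Digest them side by side with Glu-C. It cleaves the reactive loop without being trapped, so no labelled protein is spent on covalent complex.
3. Confirm complete cleavage by SDS-PAGE, because leftover native protein would add a second set of peaks.
4. Purify each product by anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient, to obtain clean cleaved monomer.
5. Exchange both into one batch of NMR buffer, since slight differences in salt or pH can move peaks as much as a distant mutation does.
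6. Record both spectra at 321 K with identical settings. The Glu-C product can be assigned at this temperature without deuteration.
7. Carry the wild-type assignments over to the mutant, beginning with peaks within 0.05 ppm in ¹H, because close pairs are the least ambiguous. Deal with larger movements afterwards.
8. Subtract the wild-type shifts from the mutant shifts and plot the differences on the structure to see how far they extend.

Report reproducible differences as effects of the mutation, including those at the base of sheet A.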